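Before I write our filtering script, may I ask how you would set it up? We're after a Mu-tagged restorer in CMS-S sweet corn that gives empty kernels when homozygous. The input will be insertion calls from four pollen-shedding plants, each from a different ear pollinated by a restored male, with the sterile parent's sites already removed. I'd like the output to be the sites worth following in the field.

Have the script report sites in at least three plants, with complete matches first. The causal insertion is sometimes undetected in one fertile plant, so a strict intersection can delete it. Nobody knows how often that reflects technical error rather than a new restorer elsewhere. Recheck absences by PCR with controls, and cross confirmed noncarriers to a CMS-S carrier. Normal kernels point to a different restorer and leave your candidate standing, whereas about half empty kernels indicates the same locus. Follow the shortlist in order, and confirm the gene with independent alleles.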